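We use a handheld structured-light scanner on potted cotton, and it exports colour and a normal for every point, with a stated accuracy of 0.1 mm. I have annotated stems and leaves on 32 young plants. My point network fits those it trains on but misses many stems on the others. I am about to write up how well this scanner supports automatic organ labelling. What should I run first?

A quick write-up could blame the scanner for what is really overfitting. Jittering by 0.1 mm would probably change nothing, yet noise that makes organs unrecognisable can recover ten or more points of stem F1.

Rescale plants to height one. Whenever a training scan loads, perturb only its coordinates with independent, unclipped Gaussian noise, retaining the exported colours and normals. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12, and beyond if still improving. Pick from the stem F1 plateau on clean validation scans. The benefit is unproven for your scanner, so report performance on separately reserved plants.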